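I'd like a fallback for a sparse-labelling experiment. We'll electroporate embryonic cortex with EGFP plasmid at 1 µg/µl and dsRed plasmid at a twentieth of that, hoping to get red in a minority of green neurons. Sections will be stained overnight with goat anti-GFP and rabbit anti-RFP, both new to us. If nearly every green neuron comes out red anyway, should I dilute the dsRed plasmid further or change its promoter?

Before either, ask whether the red readout depends on dsRed at all. You are looking for a scarce target amid an abundant one, using a detector you haven't characterised. If a detector also responds to the abundant species, reducing the scarce one leaves that response untouched.

Here EGFP is the abundant species. Should your anti-RFP bind it, green neurons would stay red through every dilution, and you could spend several litters abandoning a ratio that already worked.

Some rabbit anti-RFP antibodies really do recognise EGFP, giving double-positive EGFP-only cells alongside dsRed-only cells that are simply red. Many don't, so yours needs testing before near-total overlap can be read as co-expression.

Take the dilution straight to zero by including EGFP-only embryos, plus dsRed-only ones, and stain both with the full antibody mixture. If EGFP-only neurons are red, and lose that signal without anti-RFP, change the antibody and repeat the controls. You can also image native dsRed in spare sections without anti-RFP, accepting that dim cells may be missed. Adjust the plasmid only if overlap remains high once EGFP-only neurons score negative.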